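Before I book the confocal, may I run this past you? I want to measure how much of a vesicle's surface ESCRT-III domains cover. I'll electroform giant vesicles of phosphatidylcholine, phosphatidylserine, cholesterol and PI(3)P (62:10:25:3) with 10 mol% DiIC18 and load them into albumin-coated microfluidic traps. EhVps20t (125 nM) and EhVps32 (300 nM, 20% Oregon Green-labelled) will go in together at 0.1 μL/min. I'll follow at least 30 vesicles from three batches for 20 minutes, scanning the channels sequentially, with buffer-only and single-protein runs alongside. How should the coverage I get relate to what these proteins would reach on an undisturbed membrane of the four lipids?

Your proteins are recruited largely by negative lipid charge, so I would first tally what each ingredient adds. Phosphatidylserine supplies about 10 negative charges per 100 lipids, and PI(3)P roughly another 6 to 9. DiIC18 carries a permanent positive charge, so at 10 mol% it cancels about half or more of that total. This is roughly a hundred times a normal tracer level, and enough to alter lipid packing too.

The dye might also cluster and attract protein, creating artificial domains. However, a cationic lipid should tend to repel the basic surfaces that bind the membrane, so weaker recruitment is likelier. Because EhVps32 assembly is cooperative and depends on bound EhVps20t, the loss could be disproportionate. Such dense DiI can also quench nearby Oregon Green by energy transfer, hiding faint domains even with sequential scanning.

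The remaining steps worry me less. Albumin mainly limits protein loss to the walls, slow flow replenishes protein with modest shear, and 20% labelling leaves most EhVps32 unmodified. Your buffer-only and single-protein runs cannot reveal the dye's effect, since they use the same membrane.

I expect your coverage to underestimate that on the four-lipid membrane, possibly severely, with no reliable correction factor. Remake the vesicles with about 0.1 mol% DiI, checking first whether 10% was a slip in the recipe. Compare them with dye-free vesicles located by transmitted light, and confirm that coverage has levelled off by 20 minutes before treating it as the final value.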